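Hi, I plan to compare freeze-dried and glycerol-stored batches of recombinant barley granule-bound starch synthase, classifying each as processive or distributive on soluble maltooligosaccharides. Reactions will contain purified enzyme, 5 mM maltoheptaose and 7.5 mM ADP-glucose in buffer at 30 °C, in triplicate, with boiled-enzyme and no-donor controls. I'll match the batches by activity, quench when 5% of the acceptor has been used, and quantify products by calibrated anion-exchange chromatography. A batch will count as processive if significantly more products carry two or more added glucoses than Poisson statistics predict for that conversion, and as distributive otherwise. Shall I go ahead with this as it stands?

At 5% acceptor use, the Poisson mean is about 0.051 additions per chain, so roughly 2.5% of products should carry two or more glucoses. That is about 6 µM out of 250 µM, which calibrated chromatography should measure. You will have used only about 3% of the donor, so depletion is negligible, and your controls cover longer oligosaccharides in the substrate and contaminating enzymes that disproportionate it.

The Poisson prediction does assume that maltooctaose is as good an acceptor as maltoheptaose. Each addition changes the substrate, though, and starch synthases can discriminate by chain length. If released maltooctaose is used twice as efficiently, a fully distributive enzyme gives about 5% multiply extended products. With tight triplicates, even a smaller preference could be called processivity. A long product ladder would be hard to explain this way, but your rule accepts any significant excess.

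The two sets of reactions also differ in more than the enzyme's storage history. Matching activity may leave different amounts of dead protein, which should matter little with acceptor in such excess. However, one batch brings glycerol with it, in an amount set by your activity matching. If, for example, a 50% stock makes up a tenth of the reaction, you have 5% glycerol, or about 0.7 M. That changes viscosity and protein hydration, and could alter the balance between chain release and another addition. I don't know how strongly this enzyme responds, but neither control would reveal it, since neither supports elongation. With a significance cutoff, even a small shift could give the batches opposite labels.

As it stands, you risk mistaking acceptor preference for processivity and a solvent effect for a storage effect. Go ahead once you have brought both batches to the same final glycerol and buffer composition, and replaced the Poisson threshold with a distributive prediction based on measured specificity constants for maltooctaose and maltoheptaose.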